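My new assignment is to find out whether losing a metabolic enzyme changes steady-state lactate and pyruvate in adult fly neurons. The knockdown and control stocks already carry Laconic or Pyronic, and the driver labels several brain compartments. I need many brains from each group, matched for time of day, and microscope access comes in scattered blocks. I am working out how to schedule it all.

The schedule hinges on whether the brains have to be alive under the objective. I would have assumed so, since small metabolites leak from fixed cells and paraformaldehyde crosslinks proteins. Yet these two sensors still show relative differences after a short, cold fixation, possibly because their conformations get locked in. That lets me collect at one circadian time instead of whenever the microscope is free.

Uniform handling will matter most. After confirming that the controls share the knockdown's background, I will dissect in PBS, alternating groups and moving each brain promptly into ice-cold 4% paraformaldehyde. Anything from 30 to 45 minutes is suitable, so I will give them all 30. Then I will rinse them and use a single mounting medium.

At the microscope I need native sensor fluorescence, excited near 458 nm and collected in donor and acceptor channels. After linear unmixing of the background, I will compute R = YFP/CFP, with one number per brain for each compartment. Averaging compartments together could bury the effect. I must remember that R goes up when the metabolite goes down.

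What would convince me? First, fresh brains soaked in 40 mM lactate and then fixed should give lower Laconic R than brains soaked in PBS. That gap, set against the variation between brains, determines my sample size. If it is missing, I cannot trust a negative result. Second, a compartment with little of the enzyme should stay unchanged. Third, if Pyronic moves oppositely in separate flies, a shared fluorophore artifact becomes unlikely.

Ldh knockdown would make a useful benchmark. It should raise Laconic R and lower Pyronic R in γ lobes while sparing α lobes, consistent with γ neurons maintaining their own lactate pool.

The evidence is slim and confined to mushroom bodies, so other regions need their own validation. Any overnight slides will sit dark at 4°C beside lactate controls to test stability. I will claim only the direction of a difference, and leave flux for live recordings.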